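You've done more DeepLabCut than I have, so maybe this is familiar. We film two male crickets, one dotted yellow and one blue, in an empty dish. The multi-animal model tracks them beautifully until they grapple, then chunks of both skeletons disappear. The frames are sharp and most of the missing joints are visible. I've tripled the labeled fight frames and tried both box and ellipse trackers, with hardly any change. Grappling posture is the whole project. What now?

My best bet is that DeepLabCut finds the joints, then discards them during assembly, when it must decide which cricket owns each one. That happens before tracking, which would explain why switching trackers did nothing.

Run create_video_with_all_detections on a fight clip and compare it with your final output.

- If the joints are detected but missing from the skeletons, bypass assembly. Since your males are marked, make a single-animal project with both sets of body parts, such as yellow_head and blue_head. That mode predicts every named point in every frame. Convert your existing labels by script, checking that each individual always corresponds to the same color, and disable hue and grayscale augmentation.
- If the joints are detected but have low confidence, try lowering pcutoff to about 0.1 and check whether the recovered points are accurate.
- If they are absent even from the raw detections, crop around the pair and train at full resolution, since downsampling erases thin legs.

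I'd try the single-animal conversion before labeling anything else. Its main risks are assigning legs far from the dot to the wrong male and misplacing hidden joints, so count correct, missing, misplaced and swapped joints in about 50 frames from held-out fights. Keep the model that gets more of your hand-labeled joints right. If swaps are common, add matching paint to the hind femora in future recordings. For existing footage, fall back on DeepLabCut 3's BUCTD models, which are designed for overlapping animals.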